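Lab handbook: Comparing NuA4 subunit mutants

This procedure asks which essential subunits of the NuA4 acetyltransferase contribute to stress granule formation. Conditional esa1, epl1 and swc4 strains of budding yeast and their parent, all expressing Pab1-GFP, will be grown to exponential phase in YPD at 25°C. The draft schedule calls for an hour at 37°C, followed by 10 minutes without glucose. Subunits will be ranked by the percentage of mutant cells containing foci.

Test the heat treatment on the parent before ranking any mutants. Under these conditions, an hour at 37°C inhibits granule formation even when NuA4 is intact, so an irrelevant subunit could look necessary.

1. Hold portions of the parent culture at 37°C for 0, 10 or 60 minutes. This separates the effect of heat from that of any mutation.
2. Count foci after 10 and 30 minutes without glucose, keeping fed controls to reveal foci caused by heat alone. Whether longer starvation restores the response is unknown, and the second count tests that.
3. Compare every count with unheated cells starved for 10 minutes. Granules normally begin to disperse by 30 minutes, so a later reference would exaggerate recovery.
4. Keep the hour if the parent responds fully, and consider later scoring if it merely lags. If its counts stay low, change to 10 minutes in medium prewarmed to 37°C. That is enough to reduce granules in esa1-L254P, which forms them at 25°C.
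5. Run each shifted mutant beside its own unshifted culture and an identically shifted parent. Both controls must form granules, or you cannot attribute the defect to inactivation.
6. Confirm loss of activity independently for every allele, for example by blotting for acetylated histone H4. Ten minutes may leave some mutant proteins working, which would make those subunits look dispensable.
7. For alleles that remain active, put the gene under a tetracycline-repressible promoter and give 10 μM doxycycline for 2.5 hours. This needs no heat and allows granules to form. Verify that the protein falls on a Western blot and that the treated parent still responds.

Include a subunit in the ranking only when its inactivation or depletion is confirmed and the matching parent forms granules.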